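At a glance, I would take a tiny phenolic acid peak to mean that a urine sample contained little. But the cleanup sorbent can lose most of such a compound while recovering others fully, possibly by holding it too tightly during elution.

I could misread low genetic diversity too. Requiring each genome position to be read in almost every individual preferentially deletes the variable ones, which fail most often. Both times, apparent scarcity comes from the preparation.

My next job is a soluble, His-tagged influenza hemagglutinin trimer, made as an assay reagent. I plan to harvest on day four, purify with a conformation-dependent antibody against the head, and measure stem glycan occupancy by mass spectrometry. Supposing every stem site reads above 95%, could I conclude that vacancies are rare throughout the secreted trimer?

Again I would see only what a choosy step lets through, and whatever it disfavors would look rare. The antibody is my sorbent or filter, and underglycosylated trimers might be my missing acid or variants. I could claim high occupancy only for the bound fraction.

With soluble HIV-1 envelope trimer, limited evidence shows that antibody capture can exaggerate occupancy by around 20 percentage points or more, even far from the epitope. For hemagglutinin that is just a suspicion, and an antibody obstructed by a glycan could do the reverse. I will split two independent productions between antibody purification and nickel capture plus size exclusion, compare each site, and base any statement about all secreted trimer on the nickel route.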